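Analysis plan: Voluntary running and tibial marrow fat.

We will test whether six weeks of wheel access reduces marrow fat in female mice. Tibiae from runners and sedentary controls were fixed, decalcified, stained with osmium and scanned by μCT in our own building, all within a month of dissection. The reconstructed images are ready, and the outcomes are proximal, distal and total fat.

The signal in these images comes from osmium bound to lipid, so it reflects whatever marrow the bone retains. In tibiae stored for years and flown, the proximal wall can split and spill marrow, making a bone appear lean. Ours were scanned on site within a month, so the standard analysis applies.

We will contour each cavity, viewing the cortex as we go, and divide it at the tibia-fibula junction. Using one threshold, we will multiply positive voxels by voxel volume, express this as a percentage of marrow volume and compare groups using all bones.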